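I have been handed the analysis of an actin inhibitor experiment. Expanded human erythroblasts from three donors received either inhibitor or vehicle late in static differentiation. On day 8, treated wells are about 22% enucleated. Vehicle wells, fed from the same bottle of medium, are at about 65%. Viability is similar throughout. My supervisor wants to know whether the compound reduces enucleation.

A figure near 20% would make me question the basal medium if untreated cells were also stuck there. IMDM can roughly halve day 8 enucleation relative to human plasma-like medium, even with plasma added. But my vehicle wells reach 65% on the same bottle, so this base clearly supports enucleation, and I have no reason to compare media. I will pair treated and vehicle wells by donor, confirm the scoring on cytospins, and report that the inhibitor reduces day 8 enucleation under these conditions.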